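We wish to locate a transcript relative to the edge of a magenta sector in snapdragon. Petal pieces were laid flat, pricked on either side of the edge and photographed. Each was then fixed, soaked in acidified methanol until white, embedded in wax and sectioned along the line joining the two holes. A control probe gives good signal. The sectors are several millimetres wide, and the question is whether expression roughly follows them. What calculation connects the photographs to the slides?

The natural first move is to scale the fresh photograph to the section using the holes, and here that is correct. With directly embedded petals, one would look for surviving pigment and photograph it before dewaxing removed it. These pieces were already white before embedding, so the fresh photographs are the record to use.

Let the holes be a distance L apart in the photograph, with the colour edge at distance x from the first. If processing changes lengths along this line by a uniform factor s, their separation on the slide is M = sL. The edge therefore lies at sx = xM/L. If expression ends at distance y from the same hole, its offset is y − xM/L.

Dewax and hybridize normally, with a sense control, and measure M and y along the epidermis to allow for bending. Since shrinkage is only approximately uniform, predict the position of a vein by the same formula and use the discrepancy to estimate error. Repeat across flowers, interpreting only offsets that exceed it.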